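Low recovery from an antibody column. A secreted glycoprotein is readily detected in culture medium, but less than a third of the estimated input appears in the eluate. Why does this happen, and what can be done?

Usually the protein either fails to bind or fails to elute. To find out which, blot equivalent fractions of input, flow-through, washes and eluate, plus a little resin boiled in sample buffer. Include unused antibody resin to identify IgG bands.

1. Target in the flow-through suggests insufficient contact time or capacity. Load more slowly, bind overnight at 4 °C, or add resin. If it will not bind fresh resin either, the antibody may recognise only some glycoforms or prefer denatured protein, so change antibody. With a heavily glycosylated protein, a selected subset may bind differently even at distant epitopes, despite normal folding. If that matters for your work, compare the old and new eluates at equal protein concentration with the antibodies you plan to use.

2. Target on the resin means elution is too mild. Try 0.1 M glycine at pH 2.5 with a five-minute pause, then 0.1 M triethylamine at pH 11.5 or 3 M magnesium chloride.

3. Target in the washes indicates weak binding. Use shorter washes at physiological salt and pH.

4. Target visible on the eluate blot but low by ELISA suggests acid damage. Collect into one-tenth volume of 1 M Tris at pH 8.5, or elute at neutral pH.

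5. Target missing everywhere suggests adsorption, proteolysis or an overestimated input. Use low-binding tubes, 0.01% Tween 20 and protease inhibitors, and remeasure against standards diluted in blank medium.

If recovery remains poor, try lectin or ion exchange capture followed by size exclusion, or add a tag if the protein is recombinant. Keep the flow-through meanwhile, as it may hold most of your protein.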